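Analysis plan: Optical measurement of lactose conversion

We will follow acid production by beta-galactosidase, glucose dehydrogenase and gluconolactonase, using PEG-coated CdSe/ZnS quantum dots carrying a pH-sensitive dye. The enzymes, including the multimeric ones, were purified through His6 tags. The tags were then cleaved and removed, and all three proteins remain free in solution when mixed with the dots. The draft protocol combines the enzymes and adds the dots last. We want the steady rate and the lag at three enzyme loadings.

Premix the enzymes and add the dots last, as drafted. Addition order matters when His6-tagged multimers bind tightly to ZnS and cross-link particles into clusters. In those systems, loading in pathway order about 10 minutes apart can raise flux, probably by making consecutive enzymes neighbors, although laboratories report mixed results and any gain needs checking against a premix. Our enzymes have no tags and stay in solution. They form no fixed arrangement on the dots for addition order to influence.

1. Measure each enzyme's Michaelis constant and maximum rate in the assay buffer at the assay temperature.
2. Calibrate the optical signal with known acid additions to the complete medium, since buffering determines how far the pH moves.
3. Prepare one enzyme master mix and dilute it to the three loadings. Dispense each in triplicate and add the same amount of dots to every well.
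4. Include blanks without enzymes and without lactose to reveal drift and background acid production.
5. Equilibrate all wells for the same time, then start with lactose and cofactor. Analyze only the narrow pH range in which enzyme activity stays roughly constant.
6. Subtract background and convert the signal to acid produced. Fit the linear portion of each curve, taking its slope as the steady rate and its intercept on the time axis as the lag.
7. Compare that lag with the free-enzyme estimate, τ = Σ Km,j/(Vj − v0). Here v0 is the first enzyme's rate, and Km,j and Vj are the Michaelis constant and maximum rate of each downstream enzyme. Every Vj must exceed v0. Treat the estimate as approximate, because more than one step releases protons.
8. Report the mean and standard deviation of both quantities at each loading, and plot rate against loading to check proportionality.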